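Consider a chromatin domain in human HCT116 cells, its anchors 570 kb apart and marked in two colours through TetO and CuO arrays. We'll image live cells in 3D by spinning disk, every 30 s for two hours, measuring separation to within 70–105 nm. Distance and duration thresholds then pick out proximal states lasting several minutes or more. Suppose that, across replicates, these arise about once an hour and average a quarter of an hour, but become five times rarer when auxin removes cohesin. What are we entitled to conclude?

We first ask whether a frame every 30 s is fast enough, since we could miss short encounters or join two into one. A quarter-hour state spans about 30 frames, and even one lasting a few minutes spans several, so the states we are counting will not slip between images. Encounters lasting seconds will, but our duration threshold excludes those anyway. To merge two states, the anchors would have to part and return within half a minute, whereas a released stretch of chromatin this long should take minutes, roughly, to relax. Such a flicker would hardly amount to an opening of the domain. Timing each end to about a frame adds only a few per cent of uncertainty to the lifetime, and the same sampling applies with and without auxin.

One event an hour, lasting 15 minutes, occupies about a quarter of the time, and the fivefold drop ties most of these events to cohesin. We can conclude that the anchors repeatedly enter transient, largely cohesin-dependent proximal states, as expected from loop extrusion, and spend roughly three quarters of their time outside them.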